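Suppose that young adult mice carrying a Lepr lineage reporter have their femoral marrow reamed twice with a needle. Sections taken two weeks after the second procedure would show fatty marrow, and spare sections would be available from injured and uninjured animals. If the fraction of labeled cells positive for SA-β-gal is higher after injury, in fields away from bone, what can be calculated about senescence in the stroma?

A heritable reporter stays on when a cell changes identity. Repeated injury converts some stromal cells into adipocytes, so the labeled cells in these fields include both.

Let w be the share of labeled cells that are adipocytes, A the marker-positive fraction of those adipocytes, and S the positive fraction of labeled stroma. Adding their contributions gives the pooled fraction:

P = wA + (1 − w)S.

Thus P can rise while S stays fixed, either because A rises or because w rises while A exceeds S. In this injury model, the adipocyte term can supply most of the signal. One measurement of P cannot determine three unknowns, so S must be measured directly.

Stain the spare sections for SA-β-gal together with perilipin and LepR. Obtain w and A by counting labeled, perilipin-positive cells. Obtain S by dividing the marker-positive cells in the labeled, perilipin-negative, LepR-positive class by all cells in that class. Do the same for controls.

If the excess disappears without adipocytes, conclude that it is adipocyte-associated. Conclude that stroma is senescent only if S rises and an arrest or DNA damage marker agrees.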